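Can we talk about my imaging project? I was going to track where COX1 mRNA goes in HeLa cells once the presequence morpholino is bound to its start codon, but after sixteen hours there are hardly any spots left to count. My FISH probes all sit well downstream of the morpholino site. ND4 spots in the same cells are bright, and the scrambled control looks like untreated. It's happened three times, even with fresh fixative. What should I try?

My best bet is that the COX1 mRNA really has gone. Morpholinos don't recruit RNase H, but blocking the 5′ end of COX1 mRNA can rapidly deplete it in cultured human cells, possibly because the untranslated transcript is degraded. Blocking translation doesn't always lower this mRNA, so confirm the loss in your HeLa cells. Your downstream probes shouldn't compete with the morpholino, and the bright ND4 and normal scrambled control argue against a staining problem or general toxicity. Less likely, the RNA is still there but packed into a complex that your probes can't enter.

To tell these apart, extract RNA from parallel wells at sixteen hours and run RT-qPCR with two COX1 amplicons downstream of the morpholino site. Include ND4, a nuclear reference and no-RT controls, and treat with DNase, since mtDNA gives the same products.

- If both amplicons fall, the loss is real, and you need to image earlier.
- If only one falls, run a northern to look for a shortened transcript.
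- If neither falls, suspect masking and try a mild proteinase K titration after fixation, using ND4 to watch for overdigestion.

For the next imaging run, I'd fix at 0, 1, 2, 4, 8 and 16 hours, using your current dose and about a quarter of it. Keep ND4 as the internal control, and add TOM20 to outline the mitochondria or GRSF1 to see whether COX1 collects in RNA granules before it disappears. Set exposure and detection thresholds on the scrambled control, and measure total mitochondrial COX1 intensity as well as spot number, because clustering also lowers counts. Also include a presequence morpholino that binds around 200 nucleotides in, clear of your probes. It should spare both translation and the mRNA, separating the effects of binding from those of blocking.

You want a window where translation is blocked but enough spots remain, so check promising time points, and the internal-site morpholino, with a 30 to 60 minute labelled methionine pulse in the presence of emetine. COX1 protein levels will lag too much to tell you this.

If there is no such window, try knocking down SUV3 or PNPase to slow any decay, bearing in mind that this itself alters RNA distribution. Keep your three existing experiments, too, as selective loss of the transcript may be your first result.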